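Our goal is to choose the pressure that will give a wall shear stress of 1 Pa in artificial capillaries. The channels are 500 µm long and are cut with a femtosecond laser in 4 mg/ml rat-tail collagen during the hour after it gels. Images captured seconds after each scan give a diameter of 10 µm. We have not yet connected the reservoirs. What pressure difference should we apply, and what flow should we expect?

Both answers depend on the diameter that exists during flow, and these images do not supply it.

For a cylinder of diameter d and length L, the pressure force ΔPπd²/4 balances the wall drag τπdL. Hence ΔP = 4τL/d. For laminar flow at viscosity μ, the flow rate is Q = πd⁴ΔP/(128μL). Inserting 10 µm would suggest 200 Pa.

Now consider where that diameter came from. The laser generated a bubble, and seconds later the bubble was still spreading the fibres. Perfusion needs the opening to outlast the gas. In collagen written within an hour of gelling, expect it to close instead. As d approaches zero, so does the channel flow, and the calculated shear means nothing. A usable d thus requires an older gel and a later measurement.

1. Make new devices, bonding the collagen to glass and PDMS with an aminosilane treatment followed by glutaraldehyde.

2. After thermal gelation, rest the gel in buffer for about 24 hours. This is the step that decides whether there will be a lumen.

3. In a gel rested equally long, vary the ratio of power to scan speed until you obtain cavitation at each channel depth. You can begin at 800 nm and 1.2–1.4 W with a 40×, 0.8 NA water objective.

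4. Cut the channels and let the gas dissipate fully, allowing as much as two hours.

5. Obtain d from confocal reflectance cross-sections, and verify an unbroken path with roughly 0.5 µm fluorescent beads before any seeding.

6. Substitute that d. If it were 8 µm, you would need 250 Pa and, with μ = 1 mPa·s, would expect about 3 nl/min per channel.

These are estimates, since collagen is porous and the lumen may not be circular. The resting time is itself only qualitatively supported. Before shortening it or changing collagen, confirm lasting lumens and bead passage with identical cuts over a range of gel ages.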